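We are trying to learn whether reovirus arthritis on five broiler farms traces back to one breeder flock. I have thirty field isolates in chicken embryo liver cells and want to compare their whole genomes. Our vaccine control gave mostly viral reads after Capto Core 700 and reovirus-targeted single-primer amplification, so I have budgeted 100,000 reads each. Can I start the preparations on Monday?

Add host rRNA depletion first. Culture-adapted controls flatter this workflow: field isolates typically yield just 1–5% viral reads, because chicken RNA survives the resin and is amplified. The resulting gaps could hide differences between farms.

Before reverse transcription, treat the extracts with DNA probes for chicken 18S, 28S and mitochondrial RNAs, followed by RNase H, DNase I and beads. Expect over half the reads to be viral in most samples. Results vary and evidence is limited, so allow about 300,000 reads each until a pilot of your farm isolates confirms the yield.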